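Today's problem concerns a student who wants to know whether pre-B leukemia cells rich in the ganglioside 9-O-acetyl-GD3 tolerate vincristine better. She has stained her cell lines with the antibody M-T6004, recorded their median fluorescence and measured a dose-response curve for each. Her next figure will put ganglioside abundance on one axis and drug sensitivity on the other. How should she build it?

If she simply relabels fluorescence as ganglioside abundance, she may credit a lipid with differences that belong to proteins. This antibody recognizes sugars, and glycoproteins can carry similar ones. Blot a pre-B leukemia lysate with M-T6004 or D1.1 and you should expect numerous bands, including one near 100 kDa containing sialylated nucleolin and another near 75 kDa. Even the fragile O-acetyl group can survive SDS-PAGE and transfer.

Could she subtract a background value? No, because the protein share of the staining is unknown and need not be equal across lines.

She should extract lipids from equal cell numbers, avoiding alkali because it removes O-acetyl groups, and measure the ganglioside by mass spectrometry or thin-layer immuno-overlay against standards. Those values go on her axis.

The band pattern has had little testing across lines, so she should also blot her own lysates, then immunoprecipitate nucleolin and probe it with M-T6004. Until the lipid measurements arrive, her figure can relate drug sensitivity only to antibody binding.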